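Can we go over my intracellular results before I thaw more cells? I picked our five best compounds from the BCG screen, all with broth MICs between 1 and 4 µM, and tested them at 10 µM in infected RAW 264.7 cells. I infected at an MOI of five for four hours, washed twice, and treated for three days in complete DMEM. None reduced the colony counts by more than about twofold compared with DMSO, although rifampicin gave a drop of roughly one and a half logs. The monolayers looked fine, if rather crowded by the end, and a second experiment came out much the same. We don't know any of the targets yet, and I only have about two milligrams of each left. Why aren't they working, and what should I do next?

My best bet is too little free compound reaching the bacteria. Your 10 µM is only 2.5 to 10 times the MIC, a margin easily lost to serum binding, poor entry or breakdown over three days. Next likeliest is activity that depends on the broth, especially its glycerol. They could also be bacteriostatic: BCG grows slowly in macrophages, so complete arrest might give only a twofold difference. Rifampicin shows that the assay detects killing.

Before thawing cells, repeat the MICs in your usual broth, broth with 10% serum, and glycerol-free broth. Include compound preincubated in complete DMEM for three days. A fourfold or greater serum shift suggests binding, so raise the dose or reduce serum to 2%. Further loss after preincubation suggests instability, so redose daily. Deprioritize anything that needs glycerol.

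Retest the survivors at 3, 10, 30 and, if soluble, 100 µM, with an uninfected viability plate. Seed fewer cells, lower the MOI to about one, and plate a day zero count to distinguish stasis from inactivity. If the DMSO counts barely rise, switch to bone marrow macrophages for five to seven days.

You have enough material, since 2 mg at a molecular weight of 400 makes 500 µL of 10 mM stock. If they still fail, measure cell uptake by LC-MS and screen your other hits directly in macrophages, because broth potency predicts intracellular activity poorly.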